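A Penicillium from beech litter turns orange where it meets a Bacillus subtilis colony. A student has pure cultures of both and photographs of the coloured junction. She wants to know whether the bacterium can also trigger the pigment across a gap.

**Why might spacing them apart on minimal agar mislead her?**

Even minimal agar supports dense mycelium, which can mask induction, possibly by leaving less inducer per cell.

**What should she do instead?**

She should pour buffered agar without added carbon or nitrogen and grow each organism on its own 15 mm plug of suitable medium, so the fungus spreads outward thinly.

**What would suggest induction at a distance?**

Thin mycelium facing the bacterium would colour before contact. Evidence comes from one other pairing, so fungus-only plates must show that hers spreads without colouring.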